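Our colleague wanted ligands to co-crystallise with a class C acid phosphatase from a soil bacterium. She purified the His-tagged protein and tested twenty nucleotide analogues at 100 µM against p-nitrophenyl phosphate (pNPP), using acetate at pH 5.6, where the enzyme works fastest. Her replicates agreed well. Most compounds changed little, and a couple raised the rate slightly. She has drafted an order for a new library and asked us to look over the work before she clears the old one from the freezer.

Retest all twenty compounds at pH 8 alongside pH 5.6 before rejecting any. A ligand can stimulate an acid phosphatase at its acidic optimum yet inhibit it in mildly alkaline buffer, so her careful screen may have hidden real inhibitors. The compounds that raised the rate may already be interacting with the enzyme.

She should proceed as follows.

1. Prepare 50 mM sodium acetate at pH 5.6 and phosphate-free Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Add her crystallisation pH if it differs.

2. Find a linear time course in each buffer, starting with 15 nM enzyme and 1 mM pNPP. If pH 8 is slow, use more time or enzyme and keep the condition.

3. Test every compound in every buffer at 100 µM, adding 1 mM for potentially weak ligands that are soluble enough.

4. Stop timed 60 µL samples in 100 µL of 3 M NaOH, because nitrophenol colour depends on pH. Read at 405 nm, subtract enzyme-free blanks and divide each rate by the vehicle rate at the same pH.

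5. Keep anything that reproducibly inhibits beyond control scatter at any pH, and record that pH. Never average across pH values. Give stimulators a dose series across pH, and check the construct with tag-free protein and size-exclusion chromatography, since a tag can alter assembly and ligand response.

6. Vary substrate (S) and inhibitor (I) at the inhibitory pH, comparing v = Vmax·S/[Km(1 + I/Ki) + S] with other models. Measure Km at each pH, since a shift alone changes percentage inhibition. Confirm in a second buffer, then favour that pH in later work.

Evidence for the reversal is thin, resting on one enzyme and ligand, and its cause is unknown. The retest will show whether her compounds behave this way, though it cannot promise crystals.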